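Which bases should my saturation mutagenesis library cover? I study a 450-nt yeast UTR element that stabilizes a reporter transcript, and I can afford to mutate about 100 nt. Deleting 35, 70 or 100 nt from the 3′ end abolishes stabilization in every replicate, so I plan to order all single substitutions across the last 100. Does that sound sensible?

**Best answer:** Hold the order, because that stretch could be dispensable. All three deletions might leave part of a structure that interferes with a core farther upstream. Predict the fold, then cut past the whole terminal domain, placing several endpoints 5–10 nt apart beyond its inner edge. Continue until deeper cuts, including removal of the next domain, stay inactive. If stabilization returns, take your boundary from the shortest reproducibly active construct despite the longer failures. Trim the 5′ side too, confirm the combined fragment, and mutate that. If nothing recovers, your present boundary stands.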